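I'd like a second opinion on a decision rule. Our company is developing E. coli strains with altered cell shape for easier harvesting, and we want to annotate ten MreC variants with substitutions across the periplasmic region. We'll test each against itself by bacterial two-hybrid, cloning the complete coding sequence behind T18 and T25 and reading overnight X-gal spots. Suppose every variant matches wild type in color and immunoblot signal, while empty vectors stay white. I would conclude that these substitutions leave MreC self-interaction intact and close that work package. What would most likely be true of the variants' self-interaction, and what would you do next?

White empty vectors argue against background activity, and matched immunoblots make degradation an unlikely complication. Putting T18 and T25 at the amino terminus keeps them in the cytoplasm, so the topology is right. Blue spots should therefore mean that the fusions come close together. I still need to ask what brings them together.

The reporter is itself E. coli, and it is building its wall throughout the assay. It supplies wild-type MreC along with MreD, PBP2 and RodZ, and can recruit full-length fusions into those assemblies. Two variants with a damaged self-contact could thus remain neighbours through native partners. Plasmid expression may outnumber those partners, but a small bridged fraction could suffice. Each fusion also retains its membrane anchor and any unaffected contact surfaces.

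Would partial loss at least look paler? I doubt it. The cells make cAMP, which stimulates expression of the fusions from the usual lac promoters, and blue product accumulates all night. Quite different affinities can end at the same color. A liquid enzyme assay would improve the resolution but leave the bridging, while simply deleting mreC would compromise growth and shape.

I expect that many of the variants really do still self-associate, since scattered substitutions often miss an interface. However, any with a weakened contact could easily look identical, and I am fairly confident this result cannot establish that all ten are intact.

I would annotate them as positive by two-hybrid in a host containing native MreC and keep the package open for one direct test. That means purifying the wild-type and variant periplasmic domains and comparing oligomerization by size exclusion with light scattering across several concentrations, first confirming that wild type associates measurably. I would close the package on those results.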